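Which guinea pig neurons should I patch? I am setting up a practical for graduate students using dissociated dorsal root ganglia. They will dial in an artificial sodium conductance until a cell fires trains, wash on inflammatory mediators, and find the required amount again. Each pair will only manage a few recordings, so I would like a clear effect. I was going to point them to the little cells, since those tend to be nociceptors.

Start with medium–large cells that fire transiently. Small ones tend to sit almost at their tipping point already, leaving little threshold to lose, whereas larger ones can lose about half. The evidence is limited and the usual 30 µm cutoff depends on species, so try a range of sizes before the class.

From −65 mV, have students find the least conductance giving more than three spikes at rheobase, redetermining rheobase in each condition. Divide by capacitance and subtract the mediator value from baseline. Cells that fire trains unaided in mediators count as zero and stay in.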